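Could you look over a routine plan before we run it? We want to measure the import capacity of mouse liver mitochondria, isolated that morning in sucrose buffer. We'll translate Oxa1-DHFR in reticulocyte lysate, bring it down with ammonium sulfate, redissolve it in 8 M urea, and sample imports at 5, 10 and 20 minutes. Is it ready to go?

One thing gives me pause: you extract the substrate from its surroundings and assume that everything it needs comes along. Reversible contacts often fail in such handling, and the result looks like natural inactivity. People who spin stress granules out of yeast can miss a protein that visibly formed foci in the cell, probably because its association doesn't outlast lysis.

Your reversible contact is with lysate factors such as TOMM34, which binds the Oxa1 presequence and promotes import. Without it, you might credit liver mitochondria with less capacity than they have.

In yeast mitochondria, precipitation plus urea does lower import of this strong-presequence fusion, probably for that reason. For liver I only suspect it, so run a pilot. Keep part of one translation in its lysate and add it last, at 1% by volume, to warm, energised mitochondria. Don't predilute it, as it aggregates within minutes. Denature the other part, and compare protease-protected mature bands at your three times, with de-energised controls. Unless denaturation clearly wins, use the untreated lysate for the real experiment.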